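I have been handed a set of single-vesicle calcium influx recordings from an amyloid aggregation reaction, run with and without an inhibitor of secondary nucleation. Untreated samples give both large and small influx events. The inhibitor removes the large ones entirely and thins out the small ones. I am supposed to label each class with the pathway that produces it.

Complete removal bothers me, since covering fibril surfaces should leave primary production intact. The inhibitor might be disarming finished oligomers, so I cannot read origin from sensitivity. I need each class counted separately against fibril mass, a reaction with about 2% seeds, and a chemically unrelated secondary-nucleation inhibitor. A class that precedes fibrils, dwindles with seeding and survives the second inhibitor is mainly primary. One that follows fibrils, dominates after seeding and declines with that inhibitor is secondary, even if only partly suppressed. Until those results agree, both labels stay unresolved.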